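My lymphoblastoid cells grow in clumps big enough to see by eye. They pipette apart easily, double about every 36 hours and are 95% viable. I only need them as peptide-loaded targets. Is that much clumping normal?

Yes, that is completely normal. Lymphoblastoid lines express plenty of adhesion molecules, including LFA-1 and ICAM-1, and healthy cultures often form clumps visible by eye. Easy dispersal, a 36-hour doubling time and 95% viability all say yours are ready to use.

Keep them at roughly 0.3 to 1 million cells per mL and feed them the day before the assay. For loading, I would do the following:

1. Pipette gently to a single-cell suspension before counting, since clumps throw off your effector-to-target ratio.
2. Resuspend at 1 to 2 million per mL in serum-free or low-serum medium with about 1 μM minimal class I peptide for an hour at 37°C, flicking the tube halfway through. Prepare a no-peptide control alongside.
3. Wash two or three times so that the T cells cannot present free peptide to each other, then recount and mix just before plating.

The no-peptide control matters especially with polyclonal T cells, because these targets also present EBV antigens and can give real background responses.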